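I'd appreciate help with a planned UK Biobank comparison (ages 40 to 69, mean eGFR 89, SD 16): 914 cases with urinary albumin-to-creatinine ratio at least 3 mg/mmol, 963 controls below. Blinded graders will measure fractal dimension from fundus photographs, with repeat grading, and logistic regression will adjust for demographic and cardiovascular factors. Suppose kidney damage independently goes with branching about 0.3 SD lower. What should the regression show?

It should show a clear, modest association, with roughly 1.35 times the odds of albuminuria per SD decrease in fractal dimension, and a 95% confidence interval of about 1.23 to 1.48.

For roughly normal measurements with similar spread in both groups, the log odds ratio per SD approximately equals the standardised difference, and exp(0.3) is 1.35. Your group sizes give a standard error near 0.046, putting the effect about six standard errors from zero. Covariate adjustment may widen the interval a little, and grading error may pull the estimate slightly towards 1, but power should remain very high.

Controls defined by albumin alone could include people with reduced filtration, so I checked how much that would dilute the contrast. With a mean eGFR of 89 and SD of 16, roughly 3 to 4% of participants would fall below 60, and probably fewer among controls. Even if they all had the full retinal change, the difference would shrink only from 0.30 to about 0.29 SD, leaving the conclusion intact.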